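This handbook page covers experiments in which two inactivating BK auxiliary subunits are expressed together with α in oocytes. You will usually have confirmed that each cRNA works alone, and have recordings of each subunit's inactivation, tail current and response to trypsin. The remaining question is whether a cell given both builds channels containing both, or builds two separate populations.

Coexpression currents come from whichever subunits win the four β positions on each channel, and performance alone does not predict the winner. Mouse β3a expresses well and inactivates two to three times faster than human β2, yet equal doses yield β2-like currents.

1. Titrate the weaker competitor upward so that it becomes visible. For this pair, hold β2:α near 1:1 and inject β2:β3a at 1:4, 1:8, 1:12 and 1:24. Retitrate other pairs, because the bias is unexplained.
2. Prepare cRNAs in parallel and keep the stocks and oocyte batch constant, so that one correction applies.
3. Convert injected amounts Q2 and Q3 to an effective β2 share, p = sQ2/(sQ2 + Q3), where s is β2's advantage. Uncorrected fits may not converge.
4. Digest patches completely with timed trypsin pulses, because final steady current normalizes the recovery, f(t). Fit single-β controls with [1 − exp(−t/τ)]^n, checking for n near four and distinct time constants τ2 and τ3.
5. Set a = exp(−t/τ2) and b = exp(−t/τ3). Fit mixing, f = [1 − pa − (1 − p)b]^4, and segregation, f = p(1 − a)^4 + (1 − p)(1 − b)^4, freeing only s. Compare residuals at each ratio, because one s must explain them all.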